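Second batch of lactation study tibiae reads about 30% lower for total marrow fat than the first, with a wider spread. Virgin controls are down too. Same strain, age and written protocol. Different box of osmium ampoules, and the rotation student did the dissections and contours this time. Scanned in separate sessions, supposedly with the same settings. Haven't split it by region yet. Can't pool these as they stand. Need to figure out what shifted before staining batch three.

With virgins down too, this is probably technical, and the wider spread makes contours or dissection my best bet. I'll split by region first, then work through the existing scans.

- I'll recontour five or six bones per batch blind, using one threshold. If the gap closes, everything just needs reanalysis. Clipping the fat-rich distal tibia could easily cost this much.
- Broken ends, cracks or missing distal marrow would suggest dissection damage. If only proximal fat is down, I'll check the slices for a split proximal cortex that let marrow escape. Damaged bones give usable values only for their intact regions, so no totals, and I should supervise the next harvest. I'll also ask about actual fixation, decalcification, storage time, shipping and any ethanol exposure.
- Bright rims with unstained centers, especially distally, would mean poor penetration. I need to compare ampoule concentration and volume, dilution, and bones per tube, and confirm decalcification was complete.
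- Scan headers will show whether voltage, filter, voxel size and calibration really matched. Rescanning a few bones from each batch in one session would settle it.

If that leaves it unexplained, I'll stain spare left and right tibiae with the suspect box and a different one before committing batch three.

If reanalysis or rescanning removes the shift, I can pool. Otherwise I'll include batch in the model, provided both contain every group, and use histology for badly stained samples. Batch three gets balanced groups and one blinded person contouring.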